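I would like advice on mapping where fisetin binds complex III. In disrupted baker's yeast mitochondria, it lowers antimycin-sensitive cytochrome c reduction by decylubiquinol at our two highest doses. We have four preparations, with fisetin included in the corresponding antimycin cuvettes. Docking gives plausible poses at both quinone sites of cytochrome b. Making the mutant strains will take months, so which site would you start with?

I would spend an afternoon on your existing traces before choosing, because they may not show that fisetin inhibits the enzyme at all. Fisetin is redox-active. If it supports a side reaction that speeds up when complex III is blocked, the sensitive rate shrinks despite your matched cuvettes, and there may be no site to map.

First, tabulate initial rates without antimycin (T), with antimycin (B), and their difference (S). Express each as a change from its own preparation's vehicle, with confidence intervals across preparations. Plot the three rates against dose in common absolute units. The decision rests on which term in ΔS = ΔT − ΔB accounts for the decline.

A falling T over a flat B justifies pursuing a site. A rising B under a precisely measured, unchanged T suggests nonspecific electron transfer. If both shift, or ΔT is uncertain, hold off on the strains.

For any rise in B, mix fisetin with each substrate separately and together without mitochondria, bearing in mind that this misses bypasses needing mitochondrial material. Then look for concealed inhibition by respirometry, and begin mutagenesis only if that points to complex III.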